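Reading pale leaf hairs as pectin-poor can be a mistake. After a brief Toluidine Blue O stain, gently detached Arabidopsis hairs remain faint while vortexed ones turn purple, probably because damage lets dye in. Given an hour, both kinds colour.

A negative kidney stone culture can mislead too. Brief hand grinding probably leaves microbes locked in chunks, whereas bead beating to a slurry can reveal them. Each result seems to depend on how thoroughly the sample was opened.

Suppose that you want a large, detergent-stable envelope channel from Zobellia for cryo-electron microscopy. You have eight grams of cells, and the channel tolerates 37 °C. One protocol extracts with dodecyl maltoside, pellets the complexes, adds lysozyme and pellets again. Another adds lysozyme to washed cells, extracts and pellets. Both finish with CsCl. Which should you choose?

The protocols differ in whether a reagent meets exposed or enclosed material, and enclosure tends to leave some of it untouched.

| Case | Barrier | What may be missed |
|---|---|---|
| Leaf hair | Undamaged surface | Pectin |
| Stone | Coarse mineral | Microbes |
| Bacterium | Outer membrane | Peptidoglycan |

Here the missed material probably becomes a contaminant. Wall fragments apparently keep OmpA-like proteins in large particles that follow the channel through purification, so the second protocol risks grids crowded with the wrong thing.

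Choose the first. After detergent lysis and clarification, spin at 140,000 × g for 40 minutes. Digest the resuspended pellet for 15 minutes at 37 °C in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA. Spin again and keep the pellet, leaving released proteins behind. Because the evidence is limited to one species, compare both orders on your first batch.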